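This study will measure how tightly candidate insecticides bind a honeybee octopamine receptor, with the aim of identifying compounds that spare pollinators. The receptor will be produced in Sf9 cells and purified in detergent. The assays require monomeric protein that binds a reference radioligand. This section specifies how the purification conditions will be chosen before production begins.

The primary outcome will be total specific binding sites in the size-exclusion monomer fraction. Peak height alone would be misleading, as human MT1 from Pichia forms monomers in Fos-choline-14 that do not bind ligand. Favoring a mild detergent is also unreliable, since CHAPS-rich mixtures give MT1 oligomers or aggregates. Fos-choline-14 with just 0.1% CHAPS gives binding monomers of that receptor and will be our leading candidate, subject to confirmation in the bee protein.

One membrane batch will be divided equally among three small preparations at 2 mg/mL membrane protein. All will use 0.25% Fos-choline-14 for extraction and 0.1% for affinity and size-exclusion chromatography. The leading candidate will contain 0.1% CHAPS at both stages. One comparator will contain none, and the other will contain 1% during extraction and 0.5% afterward. Cholesteryl hemisuccinate will be present throughout at about one tenth of the detergent weight.

Affinity calculations will use measured sites as the receptor concentration. Other detergents will be screened if no preparation contains active monomer; otherwise, production will use the highest-yielding condition.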